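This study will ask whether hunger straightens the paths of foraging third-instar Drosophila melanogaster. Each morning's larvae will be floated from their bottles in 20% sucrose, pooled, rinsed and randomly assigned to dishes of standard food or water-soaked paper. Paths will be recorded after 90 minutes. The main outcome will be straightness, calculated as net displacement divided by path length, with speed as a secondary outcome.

The usual analysis compares deprived with fed larvae and attributes the difference to hunger, which is unsafe when deprivation means 90 minutes on 20% sucrose. Such larvae drink about twice as much, and their altered crawling likely involves thirst, so they need a water rescue with equally handled controls.

That flaw does not apply to this design. Sucrose is used only for collection, before rinsing and allocation, so the exposure is common to both diets and cannot explain a difference between them. The deprived larvae have water throughout, and larvae starved under those conditions drink normally and slow down when refed.

We will therefore calculate straightness and speed over equal recording periods, with diet concealed from the analyst, and average each outcome within dishes. The dish will be the unit of replication. A linear model with diet and collection day will estimate the deprived-minus-fed difference and its 95% confidence interval.

No water rescue will be added. Straighter or faster crawling in the deprived group will be reported as an effect of hunger.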